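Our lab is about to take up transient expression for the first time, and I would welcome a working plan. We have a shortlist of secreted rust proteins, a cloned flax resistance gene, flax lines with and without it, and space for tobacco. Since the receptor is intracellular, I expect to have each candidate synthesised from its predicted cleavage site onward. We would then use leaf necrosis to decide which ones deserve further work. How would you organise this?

The most valuable change is to your synthesis order: obtain every coding sequence in its entirety. Trimming at the predicted site can strip a real rust effector of most or all of its ability to kill flax or tobacco tissue, even though the untrimmed protein gives strong necrosis. There are also cases in flax where only the trimmed protein works, so either design alone can lose a true hit.

Begin by planning two constructs for each candidate, one full length and one encoding the predicted mature protein.

Next, look through the predicted signal peptide lengths. About 15–30 residues is ordinary. An unusually long prediction may have overshot the real junction, so give that candidate a ladder of cuts, including the site chosen by a second predictor. With a prediction of 36, for instance, begin by removing 20, 26 and 32 residues.

When cloning, supply each shortened insert with an in-frame start codon and leave its stop codon in place. Stay with a single 35S vector so that the backbone cannot confuse your comparisons.

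On infiltration day, bring the Agrobacterium to OD600 1.0 in 10 mM MgCl2, 10 mM MES pH 5.6 and 200 μM acetosyringone. Treat both flax lines with every construct and read them 8–10 days later. In tobacco, use a 1:1 mixture of effector and resistance-gene cultures, with each alone as a control, and read the leaves on day 5.

Where a particular cut seems to destroy activity, place that construct next to its closest active neighbour in a fresh infiltration. A difference that holds up implicates the cut, and you should continue with the active neighbour.

Take forward each candidate that gives resistance-gene-dependent necrosis in any form, and shelve the others only after their full construct sets have been scored.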